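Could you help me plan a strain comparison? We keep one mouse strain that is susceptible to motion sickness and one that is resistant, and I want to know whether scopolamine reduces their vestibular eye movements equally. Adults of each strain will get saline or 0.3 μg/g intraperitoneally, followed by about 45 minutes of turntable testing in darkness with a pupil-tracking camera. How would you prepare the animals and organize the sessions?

Most people would reach for pilocarpine drops, the usual way to keep a mouse pupil trackable in darkness. After systemic scopolamine they appear to be insufficient, although the support for that is only anecdotal. Blocked muscarinic receptors in the iris may be responsible, or the customary dose or timing may be wrong. Delaying won't help, as your dose dilates the pupil within about five to seven minutes in room light and keeps it dilated for at least an hour and a half.

Plan on adding topical brimonidine 0.2%/timolol 0.5%, sold as Combigan. With pilocarpine, it allows tracking in adult mice given saline or your scopolamine dose.

1. Pilot a few scopolamine-treated mice from each strain, as the best volumes and timing have yet to be worked out. Use your normal pilocarpine dose plus the smallest volume of Combigan that covers the eye, and note when you give each.
2. Log pupil diameter and lost frames in darkness for all 45 minutes. You want a small pupil and few losses right to the end.
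3. Watch alertness and measure body temperature, because eye drops can reach the circulation.
4. On another day, give those mice scopolamine with only pilocarpine drops and collect the same measurements.
5. Compare gain under both regimens in a few saline mice of each strain, since an effect of the drops has not been ruled out. Use separate days and balance the order. Retesting within a session costs about a tenth of the gain by itself.
6. Choose one regimen for all four groups. If only the scopolamine mice or only one strain got extra drops, you could not separate eye treatment from the drug or strain effect.

If pilocarpine alone tracks well throughout in both strains, keep it for everyone. If the combination reduces control gain, alertness or temperature, adjust the dose and pilot again. Otherwise, give all four groups the combination and compare the saline-to-scopolamine change between strains.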